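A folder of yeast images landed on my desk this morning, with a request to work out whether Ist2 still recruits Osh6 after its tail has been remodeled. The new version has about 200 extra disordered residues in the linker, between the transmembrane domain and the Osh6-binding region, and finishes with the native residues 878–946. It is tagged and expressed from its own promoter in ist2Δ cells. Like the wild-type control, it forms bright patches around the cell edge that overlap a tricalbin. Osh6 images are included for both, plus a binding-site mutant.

Calling these patches aggregates, just because the linker is so long, would throw away a usable experiment. The trouble I associate with Ist2 arises when its tail loses an anchor. Without the plasma-membrane-binding end it can mislocalize and appear to clump, which is why sending Osh6 to the general ER needs a different design, such as an untested graft of the binding region onto another ER protein.

Here the transmembrane domain and residues 878–946 are both present. An extension of this size is generally tolerated when both ends are held, and peripheral patches overlapping a tricalbin are what contact sites should look like. I'll do the ordinary analysis.

I'll outline the Ist2 patches, subtract background, and divide Osh6 intensity within them by its cytosolic intensity. Then I'll compare transformant averages for the extended version, wild type and binding-site mutant. Since labs report mixed results with redesigned linkers, I'll confirm that the localization holds in every transformant. Enrichment above the mutant will count as recruitment, though any claim about transport needs its own assay.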